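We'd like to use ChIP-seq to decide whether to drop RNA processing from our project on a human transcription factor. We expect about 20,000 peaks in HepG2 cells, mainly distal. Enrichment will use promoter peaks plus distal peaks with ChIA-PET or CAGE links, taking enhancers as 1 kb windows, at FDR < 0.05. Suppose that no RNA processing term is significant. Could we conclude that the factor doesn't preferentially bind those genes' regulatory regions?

A negative result is informative only if the evidence had a fair chance to appear, and yours must first pass through a record of previously established relationships. When such a record is sparse, "nobody has shown this" gets counted as "this doesn't happen". Enough of those omissions will flatten a real trend.

Your links are useful, since RNA metabolism is among the processes that proximity alone tends to hide. But all distal peaks lacking a link are excluded, including those that really regulate an adjacent RNA processing gene. The analysis leans towards false negatives, and you could abandon a sound line of work. So no, that conclusion wouldn't follow.

Before deciding, give each unlinked distal peak to the gene with the nearest start site. Keep the supported links, and keep peaks within 5 kb of a start site with that gene. Only with the whole genome covered in this way do link maps reliably do better than proximity. Replace the 1 kb windows with the original enhancer coordinates too, as these perform better far more often than worse. Then run Poly-Enrich, and base your decision on that version, in which every peak has been counted.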